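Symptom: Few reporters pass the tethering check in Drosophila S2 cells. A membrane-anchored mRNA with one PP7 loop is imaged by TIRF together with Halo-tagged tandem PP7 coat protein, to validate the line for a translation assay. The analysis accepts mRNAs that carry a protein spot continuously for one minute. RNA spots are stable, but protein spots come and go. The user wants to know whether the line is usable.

Likely cause: The acceptance rule demands more than a working tether delivers. In live cells, one loop can hold this protein for only a few seconds before releasing it and binding another, despite nanomolar affinity in vitro.

Remedy: Score visits. Label with about 100 nM Halo ligand and image every 2 s for 5 min, exposing protein for 500 ms and RNA for 300 ms. Accept any mRNA with at least one colocalisation of 8 s or more. Report the positive fraction for cells with more than 15 mRNAs, alongside a no-loop control, which should be near zero. This fraction does not measure time occupied. Do not rescue the one-minute rule by bridging gaps, because that joins different molecules.

Confirmation: The timing is known from human cells, so remeasure it here. Use about 1 nM ligand, 100 ms exposures, an interval no longer than a tenth of the dwell, and no 8 s filter. Spot loss on a visible RNA indicates release if dwell is insensitive to laser power and falls with a weaker loop.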